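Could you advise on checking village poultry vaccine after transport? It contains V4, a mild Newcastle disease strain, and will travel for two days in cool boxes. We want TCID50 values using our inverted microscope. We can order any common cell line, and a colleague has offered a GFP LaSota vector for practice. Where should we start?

Start with the gap between being active and showing it. When detection needs something extra, working material can look dead. The biotin-tagging enzyme AirID labels other proteins yet fails the customary self-labeling test, possibly because it lacks accessible lysines.

Your extra requirement is visible cell damage. Without it, you could condemn sound shipments. LaSota vaccine vectors may barely mark HEK293 and leave DF-1 looking normal, and I would suspect, without knowing, that V4 could too.

Begin with adherent Vero in serum-free VP-SFM plus glutamine and 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption on days 4 and 7. Compare other cells and media on triplicate plates, keeping the clearest, highest-reading combination with healthy mocks. Use V4 itself, because a GFP vector can flatter unsuitable cells.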